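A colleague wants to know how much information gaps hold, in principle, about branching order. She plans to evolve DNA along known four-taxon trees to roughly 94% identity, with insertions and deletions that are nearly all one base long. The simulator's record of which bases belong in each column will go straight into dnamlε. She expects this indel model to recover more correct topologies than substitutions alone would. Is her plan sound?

Her expectation is right. The advantage would vanish if she rebuilt these alignments with ClustalW, whose errors cancel the gain in topology even between sequences this similar. Her columns, however, come from the simulator, so every gap sits where it belongs. Single-base indels also suit a model that reads one column at a time. She can expect a modest gain, up to about a fifth more correct trees. Adding a realignment step would measure the performance of a pipeline, which is outside her question. She should run the analysis as planned.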